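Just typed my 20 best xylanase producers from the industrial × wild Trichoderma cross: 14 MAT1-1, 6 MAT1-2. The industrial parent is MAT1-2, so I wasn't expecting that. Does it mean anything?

Probably not for xylanase. Surviving progeny of a mutagenized parent need not segregate 1:1, possibly because rearrangements kill some spores. With RutC30, MAT1-2 can be only about a quarter of all progeny, which would make your six ordinary, though other parents may differ. Even at 1:1, a split of 14 to 6 or more extreme, in either direction, turns up about 12% of the time. There is also no reason for good producers to share the industrial parent's mating type unless a production locus lies near MAT, because the rest of the genome reassorts in the cross.

If you want to settle it, type 50 to 100 progeny chosen regardless of yield with the same PCR. A similar excess of MAT1-1 would suggest that the whole cross is skewed. Clearly more MAT1-2 than among your best would hint at a helpful wild allele near MAT1-1, which is quite possible even when the wild parent is the poorer producer. Clearly less would favour the industrial allele, despite its being the minority among your winners. For either difference, type the whole set and compare xylanase between the two mating types before believing it. Make sure the top strains are not duplicates from the same ascus, too, as that would make the real sample smaller.

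Otherwise, carry on choosing by yield, and retest the leaders in replicate flasks. Having both mating types is useful, since you can intercross the best ones or backcross a MAT1-1 winner to the industrial parent. Check female fertility first, because industrial T. reesei lines are female sterile and pass that on to some progeny.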